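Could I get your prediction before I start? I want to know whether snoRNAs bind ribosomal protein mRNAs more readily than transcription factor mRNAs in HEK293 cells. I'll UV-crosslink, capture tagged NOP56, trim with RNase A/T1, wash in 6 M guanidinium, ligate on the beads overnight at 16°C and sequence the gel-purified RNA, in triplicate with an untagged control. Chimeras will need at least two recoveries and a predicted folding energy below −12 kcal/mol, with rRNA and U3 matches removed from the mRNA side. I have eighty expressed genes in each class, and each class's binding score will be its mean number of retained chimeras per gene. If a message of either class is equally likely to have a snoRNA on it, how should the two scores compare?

The number of chimeras a gene yields depends on how many copies of its message are present, the chance that each carries a snoRNA, and the chance of recovering that pair. Your supposition makes the second factor equal, but averaging over eighty genes does nothing to equalise the first.

Ribosomal protein mRNAs are among the most abundant in HEK293 cells, at roughly hundreds to thousands of copies per cell, whereas most transcription factor mRNAs have a few to a few tens. Even a twofold difference would distort your comparison, and this one is probably tens of times. The untagged control measures background capture, so subtracting it leaves the abundance effect intact. Transcription factor messages tend to be longer, but that cannot compensate if the probability per message is equal, as you have specified.

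Requiring two recoveries will probably widen the gap. An interaction on an abundant message can pass easily, while an equally probable one on a rare message is seen once or never and scores zero. When sampling is sparse, the chance of passing rises roughly with the square of abundance. Sequence differences will also affect the energy filter, but are unlikely to offset an effect this large.

I predict a much higher ribosomal protein score, roughly ten to a hundred times higher and possibly more, with many transcription factor genes at zero, even though there is no binding preference. To test preference, measure mRNA abundance by RNA-seq in the same tagged cells and model deduplicated chimera counts, including singletons, with molar abundance as an offset. Simply dividing the filtered scores by expression will not restore what the threshold removed. Compare with expression-matched genes where you can, and count only an excess over the abundance-based expectation as evidence that snoRNAs favour one class.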